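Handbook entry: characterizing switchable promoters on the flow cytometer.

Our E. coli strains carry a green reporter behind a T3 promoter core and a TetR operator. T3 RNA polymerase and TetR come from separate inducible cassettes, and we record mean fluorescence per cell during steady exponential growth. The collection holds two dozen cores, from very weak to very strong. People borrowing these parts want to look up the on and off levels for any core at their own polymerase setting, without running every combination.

Expect output at saturating repressor to stay above background, by an amount proportional to polymerase drive. A standard repression curve misses this leak and overstates fold repression. A constant floor also fails, because tenfold more drive gives about tenfold more leak. Use:

G = β + αx^m / [1 + x^m + (R/K_R)^n] + δx, where x = T/K_A.

G is fluorescence, T is polymerase and R is repressor. Background β, maximum α and exponent m are shared. K_A belongs to the core, while K_R, n and δ belong to the repressor and operator arrangement.

1. Express a reporter from each inducible cassette to obtain relative T and R, since inducer dose is not protein level.
2. Run every construct without polymerase. Operator junctions can create host promoters, so redesign active constructs or add their activity to β.
3. Titrate polymerase on a reference core without TetR, and fit α, β, K_A and m. Leave m free, because it need not equal 1.
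4. At fixed, fairly strong drive, raise TetR until fluorescence flattens. Check that R is still rising, since inducer saturation also produces a plateau. Fit K_R and n from the transition, and calculate δ = (floor − β)/x.
5. Find each remaining K_A from unrepressed output at subsaturating polymerase, where cores are distinguishable.
6. Predict off levels with δx outside the fraction, because leak keeps growing after the on level saturates.
7. Test saturating TetR with a very different core and a second polymerase level. Floor minus β against x should form one line through the origin. Compare predictions on a log scale, which exposes small off values.

The leak term is empirical and less well tested across polymerase levels than across cores, so do not skip step 7. Refit K_R, n and δ after changing operator number, position or polymerase type. Do not assume transfer to σ70 promoters, or where numerous binding sites deplete free regulator.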